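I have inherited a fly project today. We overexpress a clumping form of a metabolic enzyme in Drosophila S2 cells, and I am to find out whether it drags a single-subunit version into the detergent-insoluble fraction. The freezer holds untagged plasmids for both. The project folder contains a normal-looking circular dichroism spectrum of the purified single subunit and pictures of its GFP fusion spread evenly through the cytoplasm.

What would a pellet band mean? It could suggest capture only if this subunit stays soluble by itself, and nothing in the folder tests that. The spectrum describes purified protein, while the pictures describe visible inclusions of a different construct.

I remember that monomeric human SOD1, F50E/G51E, looks equally reassuring in folding and imaging tests. Without a tag, it still becomes roughly as insoluble as disease-causing A4V after two days of overexpression in HEK293FT cells. That need not hold for a fly enzyme, so I will measure it.

My first transfections will be the single subunit, wild type and the clumping form, separately and untagged. I will use the S2 cells, expression level, harvest day and detergent planned for the real experiment, then calculate pellet divided by supernatant for each.

A ratio near wild type lets me proceed. Otherwise I will compare ratios with and without the clumping form at 24 and 48 hours, without treating the background as fixed. A shift would show influence, but I would need independent evidence before claiming shared aggregates.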